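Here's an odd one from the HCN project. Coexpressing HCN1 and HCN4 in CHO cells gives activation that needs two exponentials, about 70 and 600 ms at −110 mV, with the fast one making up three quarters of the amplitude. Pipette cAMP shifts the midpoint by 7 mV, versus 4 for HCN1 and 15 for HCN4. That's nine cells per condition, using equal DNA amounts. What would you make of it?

It looks like a current dominated by HCN1, and doesn't yet show heteromers. Independent channels contributing 75% and 25% predict a cAMP shift of roughly 6.75 mV, essentially your result. These subunits can coassemble, but even HCN1 alone often needs two exponentials.

1. Fit the coexpression traces as a weighted sum of your HCN1 and HCN4 traces across voltages, using pulses long enough for HCN4 to settle. Consistent misfit suggests heteromers.
2. Analyze cAMP's effect on each component. Separate populations predict about 4 mV for the fast one and nearer 15 for the slow.
3. If it's still ambiguous, transfect HCN1 and HCN4 at 1:3. Changing amplitudes with fixed time constants favors separate populations, while shifting time constants favors mixing. A tandem dimer gives you a heteromer reference.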